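Dear student,

One arginine at the edge of a polymerase's flexible loop touches the DNA. Delete the loop with that residue included, and activity collapses, making the loop seem vital. Restore just the arginine, and activity returns.

Likewise, a large deletion in a gene-repressing protein can abolish repression although the responsible segment lies intact next door, possibly because its shape changes. Smaller deletions clear the accused region. In both cases, the intended target is blamed for collateral damage.

That brings me to your plan.

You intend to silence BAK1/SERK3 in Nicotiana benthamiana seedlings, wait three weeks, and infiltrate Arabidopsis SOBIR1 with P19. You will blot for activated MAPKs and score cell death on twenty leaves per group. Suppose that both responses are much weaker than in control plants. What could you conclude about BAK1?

Silencing is your oversized deletion, removing everything BAK1 provides along with its signalling. The collateral loss is SOBIR1 protein, which falls in silenced plants, perhaps through lost stabilisation. You might therefore credit BAK1 with signalling when there was simply less receptor.

Although kinase-dead SOBIR1 accumulates better, quieting it by knockdown does the opposite, so your result would be confounded. Measure receptor at about 40 hours, immunoprecipitating from equal total protein. Your equivalent of a smaller deletion is a point mutant that competes with native BAK1. Co-express untagged D416N or C408Y in unsilenced plants, and claim a signalling role if, with receptor levels matched, death and phosphorylation per unit of SOBIR1 are lower than with wild-type BAK1.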